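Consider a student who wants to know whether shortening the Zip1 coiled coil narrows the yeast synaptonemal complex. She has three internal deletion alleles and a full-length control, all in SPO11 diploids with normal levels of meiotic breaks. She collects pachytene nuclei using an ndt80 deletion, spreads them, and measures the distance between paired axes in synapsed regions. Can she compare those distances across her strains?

She can. Recall when collecting cells this way causes trouble. If mutants make very few breaks, a long stay in prophase probably lets some of them accumulate more. Certain weak spo11 alleles then synapse far better than they ordinarily would, others barely improve, and a ranking of synapsis frequency becomes unreliable. For that question, you would use NDT80 cells at peak prophase and identify the stage with Red1.

Now look at her strains. They make breaks normally, so there is no shortage for the extra time to make up. She is also measuring the width of a structure that has already formed, and the arrest supplies more of those structures to measure.

So she should proceed in the ordinary way. She grows and spreads the strains under matching conditions, codes the slides, and measures perpendicular to the axes wherever they are clearly synapsed. She averages within each nucleus and compares strains across independent cultures. Consistently closer axes in the deletion strains would support the idea that Zip1 length sets the width.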